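Around the fifth day of a worm's adulthood, transgenes driven by the neuronal rab-3 promoter can become active in the gut. Gene silencing meant for neurons may then reach the intestine, and a change in lifespan could be assigned to the wrong organ.

In canine mast cell tumours, Ki-67 staining marks proliferating cells but often tints inflammatory cells as well, inflating the score. Counting only dark nuclei probably favours tumour cells. Both labels cover more than their users intend.

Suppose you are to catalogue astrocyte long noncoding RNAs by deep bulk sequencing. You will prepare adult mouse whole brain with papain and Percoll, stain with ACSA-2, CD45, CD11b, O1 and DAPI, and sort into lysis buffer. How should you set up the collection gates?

Wherever one label decides identity, unnoticed carriers get counted with the intended cells. ACSA-2 corresponds to the promoter or stain, and a generous gate would enter other cells' transcripts in your catalogue. As in the tumours, intensity helps: ACSA-2-intermediate events contribute neuronal and endothelial RNA even after the exclusions, and even though few adult neurons survive.

1. Select DAPI-negative singlets lacking CD45, CD11b and O1.
2. Outline high and intermediate ACSA-2 populations, refining the border by their distinct scatter.
3. Compare high-only, combined and unsorted samples by qPCR for Snap25 and Pecam1, tightening the gate if depletion is poor.
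4. Sequence only high events, in which both contaminating signals should be very low.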